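A silent nuclease can switch on when a bacterium's entire restriction–modification locus, a defence against foreign DNA, is deleted. Incoming plasmids are still destroyed, so the deleted defence looks useless. An unchanged total can thus conceal the replacement of one contributor by another.

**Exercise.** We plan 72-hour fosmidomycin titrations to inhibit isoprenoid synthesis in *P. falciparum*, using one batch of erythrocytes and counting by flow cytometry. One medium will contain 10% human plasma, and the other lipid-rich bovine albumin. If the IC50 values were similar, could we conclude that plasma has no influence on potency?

**Solution.** Removing something tests its importance only if nothing takes over its work. Plasma, like the deleted locus, has a replacement: both supplements carry prenols, lipids that the parasite salvages when synthesis fails. Equal values could mean equal protection, and we would wrongly dismiss plasma. Here, however, we add the replacement ourselves, so the medium is the first thing to fix.

Plasma at 10% does weaken fosmidomycin, probably through geranylgeraniol. Compare each donor's whole plasma with a delipidated, dialysed portion, adding 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the latter medium. Expect about one third of the IC50. Because extracted plasma, like albumin, still permits salvage, include a prenol kinase knockout if available. It should be more sensitive and shift little.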